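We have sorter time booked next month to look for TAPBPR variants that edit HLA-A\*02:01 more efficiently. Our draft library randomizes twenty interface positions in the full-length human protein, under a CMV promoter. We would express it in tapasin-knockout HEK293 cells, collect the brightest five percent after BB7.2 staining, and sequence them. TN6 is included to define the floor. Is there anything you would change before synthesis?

Change the backbone first: have the library made as TAPBPR luminal domains attached to the HLA-G transmembrane segment.

In your present design, expect TN6 to sit broadly alongside wild type. Although it fails to bind mature MHC-I, it restores surface HLA-A\*02:01 when held in the ER and Golgi, probably because immature molecules are recognized more permissively. Your gate would admit poor editors. The HLA-G anchor lets TAPBPR travel to the plasma membrane and makes rescue sensitive to TN6.

Spend the first week on five transfections: empty vector, plus wild type and TN6 with each anchor. Measure total and surface TAPBPR too. For each anchor, divide TN6's gain over vector by wild type's gain. Go ahead if the wild-type fusion rescues and the fusion ratio is close to zero. This pilot matters because the behavior is known from just one overexpression system.

Then sort the fusion library, ideally beside the native one, and favor substitutions that enrich more as fusions. Verify faster peptide loading by fluorescence polarization with soluble ectodomains before calling anything a better editor.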